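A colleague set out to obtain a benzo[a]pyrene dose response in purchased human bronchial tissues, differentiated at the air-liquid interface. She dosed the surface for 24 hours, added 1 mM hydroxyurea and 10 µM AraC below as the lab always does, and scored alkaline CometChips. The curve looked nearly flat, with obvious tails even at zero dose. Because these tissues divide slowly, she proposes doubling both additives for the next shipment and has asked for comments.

Most people would likewise try more inhibitor, reasoning that quiet tissue needs a stronger block before repair breaks accumulate. Here that is likely to worsen matters. Differentiated bronchial cultures tolerate less of this mixture than monolayers, and the routine amount already damages vehicle controls. Trapped spontaneous repair may contribute, although the extra susceptibility is unexplained.

She should work downward from 1 mM hydroxyurea through 0.5, 0.25 and 0.125 mM to none, holding hydroxyurea:AraC at 100:1. The likely choice is 0.25 mM with 2.5 µM, kept in the basal medium for the entire exposure. Because that estimate has a narrow basis in a single laboratory, her own titration should decide.

Every step needs both vehicle tissues and tissues given about 0.57 µg/cm² benzo[a]pyrene, a dose that should remain detectable with the reduced mixture. She should reject inhibitor levels that are cytotoxic, drive control tail DNA above 20–30%, or fail to reveal the compound. She can then repeat the curve across 0.04–1.14 µg/cm², with inhibited and uninhibited arms each referred to their own zero dose.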